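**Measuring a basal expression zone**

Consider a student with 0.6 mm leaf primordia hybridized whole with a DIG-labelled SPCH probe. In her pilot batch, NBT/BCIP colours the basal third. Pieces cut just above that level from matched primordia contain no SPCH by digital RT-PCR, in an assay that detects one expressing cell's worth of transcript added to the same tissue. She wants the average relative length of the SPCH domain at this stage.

The edge of a colour reaction misleads when scattered expressing cells lie beyond it and fail to stain. The domain then appears too short, and mapping it calls for tyramide-amplified fluorescence and confocal imaging of cleared tissue. Here, however, an independent assay sensitive enough to find such cells shows that the distal tissue lacks the transcript. There is no hidden distal population to recover, so the student can finish with ordinary colorimetric detection.

1. Take the remaining primordia of the same stage and growth conditions through the stringency washes, keeping sense controls alongside them.
2. Block, incubate with alkaline phosphatase-conjugated anti-DIG, and wash thoroughly to remove unbound antibody.
3. Equilibrate in alkaline detection buffer and add NBT/BCIP. Develop in the dark, inspecting at intervals, until the basal signal is as strong as in the pilot and the controls are still blank.
4. Stop all samples by rinsing, mount them flat in glycerol, and photograph them in brightfield with a calibrated scale.
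5. Measure along the midline from the base to the distal edge of the stain, using the same edge criterion throughout. Measure total length along the same line.
6. Divide stained length by total length for each primordium. Report the mean, standard deviation and number of primordia, and state whether any petiole was included.

For example, a stain reaching 0.2 mm in a 0.6 mm primordium gives a relative domain length of one third. This value describes a region, and it does not imply that every cell inside expresses SPCH.

The student should report the PCR result with her measurement, because it is what justifies reading the pale tissue as negative. That justification covers this species, stage and growth condition, which is all that her question requires.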